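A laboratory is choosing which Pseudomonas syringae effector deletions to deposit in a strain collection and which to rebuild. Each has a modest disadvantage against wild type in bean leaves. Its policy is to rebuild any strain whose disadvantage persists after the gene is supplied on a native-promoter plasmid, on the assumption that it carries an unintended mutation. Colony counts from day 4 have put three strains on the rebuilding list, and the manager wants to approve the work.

**1. Is rebuilding justified yet?**

No. The policy treats an early negative as final, but plasmid rescue can remain undetectable until long after bacterial growth levels off. Sound strains could be discarded, and their replacements could fail the same test.

**2. What should decide the matter?**

Use a preselected late-plateau harvest. Try days 4, 7 and 14, checking them against wild-type growth, since the timing rests on little evidence. Compete each deletion and its complemented version separately against wild type at 1:1, at least in triplicate in three experiments. Divide leaf ratios by inoculum ratios, and analyze the logs with confidence intervals. Include empty-vector and plasmid-retention checks.

**3. Which strains can then be deposited?**

Accept those whose deletion remains attenuated while the complemented version significantly outperforms it and closely matches wild type. Record intermediate recovery as partial. If rescue is still missing, test whether the construct handicaps wild type in leaves and rich medium before blaming a second mutation. An independent deletion or single-copy complementation then becomes worth the effort.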